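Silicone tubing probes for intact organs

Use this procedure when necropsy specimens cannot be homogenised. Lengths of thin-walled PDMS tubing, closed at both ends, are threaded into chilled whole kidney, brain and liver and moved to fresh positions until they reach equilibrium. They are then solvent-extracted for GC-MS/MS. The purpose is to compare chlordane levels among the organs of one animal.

1. Label each clean, dry probe's vial and record the probe's microbalance mass, m. Tubing takes in lipid just as flat silicone does, and chlordane dissolved in that lipid ends up in the extract.
2. On retrieval, wipe, quickly water-rinse, dry and reweigh the probe before extracting it. Surface residue would count as uptake, and extraction removes the lipid you need to weigh.
3. Work out f = gain / m separately for every probe. This matters most, because uptake can differ by a factor of two or more between organs. Fat tables are no substitute, as brain usually gives about half the gain of kidney while containing more lipid.
4. Report A / [m(1 + Kf)] to obtain the concentration in the polymer alone. A is the blank-subtracted amount, and K is the analyte's lipid/PDMS partition coefficient (about 23 failing a specific value). Omitting this step adds roughly 7% for every 0.3% gained.
5. Run duplicate and unexposed probes, because small gains can vanish into weighing noise. The expected organ pattern is tentative and comes from sheets in homogenates, so establish it for tubing yourself.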